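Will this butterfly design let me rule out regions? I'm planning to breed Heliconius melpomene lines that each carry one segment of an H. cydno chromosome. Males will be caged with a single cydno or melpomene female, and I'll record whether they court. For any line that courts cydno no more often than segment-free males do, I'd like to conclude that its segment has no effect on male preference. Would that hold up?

Not on that result alone. If both groups almost never court cydno, a segment could have moved preference without making those females acceptable. That is known in Drosophila hybrids with a simulans X plus a fragment of the melanogaster X, so it's worth checking in your butterflies.

Try a few lines and segment-free males with cydno, F1 and melpomene females over the same days, drawing the cydno from the stock used to make the F1. If cydno females receive a fair amount of courtship, keep your targets. If both cydno and F1 are ignored, you can't tell yet and should try more lines.

If males refuse cydno but sometimes court F1, switch to F1 and melpomene. Make sure males with the whole cydno chromosome prefer F1 and segment-free males prefer melpomene. Then look within each line for more frequent courtship of F1, adjusting for multiple tests. Comparing only against controls could confuse low activity with changed preference.

Confirm reversals with independent, overlapping segments, and report lines that barely court as unresolved, keeping their regions on your list.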